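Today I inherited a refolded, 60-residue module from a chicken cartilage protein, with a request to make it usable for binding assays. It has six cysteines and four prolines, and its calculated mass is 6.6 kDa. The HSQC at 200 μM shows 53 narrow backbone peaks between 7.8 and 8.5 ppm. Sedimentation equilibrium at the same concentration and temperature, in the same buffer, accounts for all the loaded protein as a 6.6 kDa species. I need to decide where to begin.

I should check the disulfides first, because this module looks unfolded and wrong pairing is a likely reason in a refolded protein with six cysteines.

A crowded spectrum can mislead when folded molecules associate into large particles, whose core resonances become too broad to see. If that were possible here, I would repeat the measurement at around 20 μM with CHAPS up to 10 mM before touching the refolding conditions. But the centrifuge found single chains under the very conditions used for NMR. I also expect 60 − 4 − 1 = 55 backbone peaks and have 53 narrow ones. There is no hidden core for detergent to reveal, so I'll troubleshoot the fold in the ordinary way.

1. I'll measure the intact mass before and after reduction and assay for free thiols. Three disulfides should make the protein about 6 Da lighter than its reduced form, although that says nothing about which cysteines are paired.
2. I'll look for isomers by reverse-phase HPLC. Then I'll digest unreduced protein at mildly acidic pH, to limit exchange, and identify the linked peptides by mass spectrometry.
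3. If the bonds are missing or scrambled, I'll reduce the protein fully and refold it in dilute solution, screening ratios of reduced to oxidized glutathione.
4. I'll find out whether the family needs a cofactor. Some extracellular modules require calcium, which is easy to add in a phosphate-free buffer.
5. I'll compare our ends with an alignment of relatives. If we have cut off a conserved segment or a cysteine's partner, I'll order a longer construct.
6. After each change, I'll collect another HSQC and look for about 55 well-spread peaks. I'll map the disulfides of any promising batch again, since dispersion cannot certify them.

The binding assays can start once I have folded material, and nothing so far calls for detergent in them.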